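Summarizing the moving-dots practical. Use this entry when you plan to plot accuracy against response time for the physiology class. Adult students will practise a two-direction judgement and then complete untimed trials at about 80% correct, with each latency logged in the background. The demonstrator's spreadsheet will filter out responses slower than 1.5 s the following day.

1. Treat the filter as simple truncation, because students cannot adapt to it. Practised deadlines can bring estimated final accuracy to chance, a result that varies between labs and needs checking in timed tasks, but these trials are untimed.
2. State the fraction excluded, so readers know what the plot covers.
3. Group the remaining trials into equally populated time bins, so precision is similar, and plot proportion correct with confidence intervals.
4. Report the curve as observed, without anchoring it at 50%, since nothing changes for students at 1.5 s.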